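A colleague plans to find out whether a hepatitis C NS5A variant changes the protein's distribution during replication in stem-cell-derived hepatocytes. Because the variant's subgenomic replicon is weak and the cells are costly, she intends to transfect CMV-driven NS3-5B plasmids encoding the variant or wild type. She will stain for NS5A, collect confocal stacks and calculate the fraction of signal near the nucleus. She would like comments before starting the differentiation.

The plan would show where plasmid-made NS5A goes, but her question concerns replicating cells, and the two can disagree. Some NS5A mutants cluster from plasmids yet fail to do so in replicons. A normal picture would not close the question either. S225A clusters during replication of at least one isolate in Huh7 cells but is said to look normal from a CMV plasmid. That observation is contested, as it does cluster from a T7 construct without replication. With results differing between laboratories, she should check either outcome herself.

The main revision is to use replicons and include other mutants that are just as weak as hers.

First, she should select preferably two controls with documented RNA replication defects, well away from her substitution. Nearby mutations can share a phenotype, as S232A and S235D do with S225A. P315A is a reasonable candidate if her change lies in another domain, but its dispersed pattern in Huh7 cells has to be established anew in these hepatocytes.

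Second, she should introduce wild type, variant and controls into the same batch of cells and find a time when replication and staining are both measurable.

Third, she should measure replicon RNA and blot for NS5A in sister wells at that time. A control qualifies only if both are reduced about as much as in her variant.

Fourth, she should image randomly chosen cells under coded labels. Total staining and the perinuclear fraction should be recorded separately, with position compared among similarly stained cells.

If a control also shifts, she has not shown specificity and should try another, with her plasmid pair as supporting evidence. If only the variant shifts, weak replication is not the whole explanation, and she should confirm with the second control and independent differentiations.

I recommend spending the first batch of hepatocytes on matching the controls and booking the full imaging run once they qualify.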